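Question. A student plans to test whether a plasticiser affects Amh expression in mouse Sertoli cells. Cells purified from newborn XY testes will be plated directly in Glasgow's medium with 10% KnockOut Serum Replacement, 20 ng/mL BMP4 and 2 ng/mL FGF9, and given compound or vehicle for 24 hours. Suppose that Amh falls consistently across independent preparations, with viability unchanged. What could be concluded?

Model answer. The medium resembles the last stage of the ovarian somatic cell protocol, which raises the question of whether these are Sertoli cells at all. In that protocol, XY stem cells turn ovarian, possibly because an early inducing signal, WNT activation by CHIR99021, persists into their choice of fate. Redirecting them takes 20 μM IWR1 from day 4, with BMP4 and FGF9 unchanged.

Such carry-over requires an earlier exposure and a fate still to be chosen. These cells became Sertoli cells in the testis and never meet CHIR99021, so they have no induction step to counteract. The vehicle comparison stands as designed, without a WNT inhibitor, and the student can conclude that the compound lowers Amh expression in cultured Sertoli cells at this dose.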